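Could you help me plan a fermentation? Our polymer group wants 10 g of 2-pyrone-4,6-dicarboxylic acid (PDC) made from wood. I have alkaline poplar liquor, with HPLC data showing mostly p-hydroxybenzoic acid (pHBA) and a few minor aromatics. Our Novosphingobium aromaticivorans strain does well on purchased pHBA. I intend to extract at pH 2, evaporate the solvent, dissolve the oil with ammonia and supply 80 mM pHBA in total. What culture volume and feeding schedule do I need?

Change the workup before sizing the culture. Your oil will probably contain other acids, and neutralizing it can take about four ammonium ions per pHBA. That means over 300 mM ammonium, while conversion starts suffering near 100 mM. The minor aromatics will not compensate.

Extract the liquor twice at pH 5.5 with equal volumes of ethyl acetate, which should leave stronger acids behind. Confirm recovery on an aliquot first. Back-extract with small portions of plain water, replenishing the solvent, until little pHBA emerges. Concentrate the water to about 75 mM and neutralize with ammonium hydroxide.

Now measure R, the moles of ammonium per mole of pHBA. Repurify or dilute if it is well above 1. Final ammonium will be R × pHBA concentration plus the net addition from pH control, which you should measure in a pilot culture.

Plan on 45 mM total pHBA with 50 mM glucose, dosed so that reactor pHBA stays below 20 mM. Biomass feeds above about 50 mM are unproven. Ten grams is about 54 mmol of PDC, so you need 1.2 L at complete conversion, plus an allowance for isolation losses.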